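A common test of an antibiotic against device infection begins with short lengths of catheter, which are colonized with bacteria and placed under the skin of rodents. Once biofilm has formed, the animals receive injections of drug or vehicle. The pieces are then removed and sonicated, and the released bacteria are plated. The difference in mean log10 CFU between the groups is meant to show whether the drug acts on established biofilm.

Reading similar counts as drug failure could discard an active antibiotic. Each count is the sum of outer and luminal bacteria. Nothing flows through a buried tube, and tissue and immune cells plug it, probably limiting drug entry. If half the bacteria are sheltered, killing all the others yields only log10(2), or 0.3 log, of reduction.

The sheltered fraction must therefore shrink. Split every piece lengthwise before inoculation, and implant it with the opened lumen down against the tissue, including in controls. The gain is poorly quantified, so check it by piloting intact and split pieces together.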